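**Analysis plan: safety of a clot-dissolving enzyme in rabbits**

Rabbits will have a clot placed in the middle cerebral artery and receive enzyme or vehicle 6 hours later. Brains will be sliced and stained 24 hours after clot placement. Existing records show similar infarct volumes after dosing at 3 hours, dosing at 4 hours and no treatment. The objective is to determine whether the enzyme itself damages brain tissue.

**Rationale.** Vehicle animals will generally remain occluded, so comparing them with treated animals confounds toxicity with late reflow. Their volume is not a maximum. In spontaneously hypertensive rats, reopening at 6 hours can yield roughly 50 percent more infarct than permanent occlusion, even when reopening at 2 to 4 hours changes nothing. This evidence is narrow and inconsistent across laboratories, so a pilot will establish whether and when rabbits overshoot.

**Comparisons.** We will add three mechanically occluded groups: permanent, reopened with vehicle, and reopened with enzyme. Reopening will match the expected time of clot lysis and will be confirmed visually. The primary toxicity contrast will be reopened enzyme minus reopened vehicle. Reopened vehicle minus permanent will estimate the effect of reflow.

**Measurement.** Anesthesia and feeding will be matched, and glucose checked before reopening. Volume will equal Σ(contralateral area − surviving ipsilateral area) × slice thickness, with swelling reported separately.

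**Interpretation.** Larger infarcts in treated clot animals will not alone count as toxicity. No conclusion about long-term tissue loss will be drawn.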